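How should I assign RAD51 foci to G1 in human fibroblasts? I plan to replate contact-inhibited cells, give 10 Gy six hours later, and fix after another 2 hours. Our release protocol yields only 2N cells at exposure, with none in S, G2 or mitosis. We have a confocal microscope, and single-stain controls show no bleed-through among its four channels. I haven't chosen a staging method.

Best answer: A bright phase marker leaking into the RAD51 channel would be the usual concern, but your single stains cover that.

More interesting is that you'll be staging cells some time after damaging them. A label applied afterwards can mislead if its bearer has switched groups meanwhile. In asynchronous fibroblasts, cells irradiated in G2 or mitosis probably divide and hand their damage to daughters, exaggerating the G1 response.

That requires cells close to division when the beam is on, and you have none. Nor can a G1 fibroblast replicate its genome and divide in two hours. Anything in G1 on your slide was there at exposure.

Ordinary staging at fixation will therefore do. Keep EdU present from just before irradiation, stain for RAD51, CENP-F and DNA, and select 2N nuclei lacking EdU and CENP-F. Score about 200 per condition in three experiments, and report the positive fraction minus that of the sham.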